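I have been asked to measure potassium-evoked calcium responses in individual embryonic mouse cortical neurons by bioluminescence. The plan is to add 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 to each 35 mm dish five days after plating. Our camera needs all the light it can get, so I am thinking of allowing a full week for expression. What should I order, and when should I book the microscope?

That week would work against me. At this dose, Orange CaMBI 110 has gathered into extensive fluorescent puncta by the fifth day after transduction. Neurons in that state give little light with furimazine and don't respond to stimulation, for reasons that remain unsettled. I would be losing usable cells while I waited for brighter ones.

Nothing in the job requires this sensor, so the better choice is BRIC, imaged with 100 µM diphenylterazine. Expressed the same way, it forms no puncta, and its responses are larger even than those of the Orange CaMBI 110 cells that stay diffuse.

If I am told to use up the existing virus, the booking goes on day 4 after transduction, with 100 µM furimazine and potassium raised to about 30 mM final. Even then, I must mark punctate cells by fluorescence before opening any traces, leave them out, and state what fraction they made up.

I will order the BRIC virus and diphenylterazine today and plate once they arrive.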